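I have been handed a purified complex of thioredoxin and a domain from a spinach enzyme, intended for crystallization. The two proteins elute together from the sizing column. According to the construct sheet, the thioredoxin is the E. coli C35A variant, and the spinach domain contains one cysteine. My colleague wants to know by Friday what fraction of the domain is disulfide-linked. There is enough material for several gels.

My first thought is whether the bond will survive sample preparation. With a two-cysteine active site, N-ethylmaleimide (NEM) can apparently miss a buried resolving cysteine, which then breaks the neighboring disulfide as the protein unfolds. In that situation, I could lose most of the linkage and would have to treat my gel value as a minimum.

But Cys35 is this thioredoxin's resolving cysteine, and it is already alanine. That leaves only Cys32. The spinach domain also has just one cysteine, so a linked pair uses both and contains no free thiol to attack the bond. Ordinary NEM blocking is appropriate. I still want the NEM, because unlinked molecules may carry thiols that could exchange or oxidize during heating.

Here is what I will do.

1. I will check purity and the partners' molar ratio on a reducing gel, allowing for their different sizes.
2. I will incubate the complex with fresh 20 mM NEM for 10 minutes at room temperature.
3. I will divide it equally, adding nonreducing SDS buffer to one half and SDS buffer with excess reductant to the other. Both get 5 minutes at 95°C.
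4. I will load equal amounts, leaving a gap so that reductant cannot diffuse into the nonreduced lane.
5. I will measure the spinach monomer bands within the stain's linear range and calculate 1 − (nonreduced intensity ÷ reduced intensity). I will also confirm that the upper band has the expected heterodimer size and disappears on reduction.

I can report that number as the linked fraction, with normal densitometry error. There is no reason to make further mutants or develop a special quench. If plenty of monomer appears, I will tell my colleague that the preparation contains plenty of unlinked domain.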